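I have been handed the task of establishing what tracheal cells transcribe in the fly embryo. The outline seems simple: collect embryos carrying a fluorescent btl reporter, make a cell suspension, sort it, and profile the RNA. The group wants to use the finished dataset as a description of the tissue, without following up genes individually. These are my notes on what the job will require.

A rushed dataset would credit the trachea with transcripts made elsewhere. Sorting on btl lifts trachealess only about twofold over whole embryos, and midline and amnioserosa messages are conspicuous in the product. Correcting for midline would still leave other tissues under a tracheal heading, and we have no follow-up to catch them.

That much is established for btl-enh-RFP-moe in pooled stages 11–16, under one sorting protocol with amplified RNA on arrays. If I use GAL4, another gate or another age, I will need the same check anyway.

Why the mixture? The label shows up in amnioserosa, lateral ectoderm and endoderm, so the machine could be picking those cells. It could also be letting through unlabelled or autofluorescent ones. I can judge my sample without settling that.

I'll begin with primers for markers specific to trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm. Any marker that is faint in the unsorted suspension gets replaced, because its disappearance would tell me nothing.

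Next I'll prepare cells from a stock without the reporter and draw the gate against them. Then I'll do several small sorts from separate collections, reserving unsorted cells each time, and compare each pair by qPCR.

The acceptance rule matters most, so I am writing it down now. Tracheal markers must be strongly enriched, and all the others, bar midline, must be close to absent. A rise in trachealess alone won't do. If the rule is met, I keep the label and gate and add a midline control.

If it isn't, I call the sample mixed. I'll try a label with better tracheal specificity, without assuming how much it will help. Since carryover could survive that switch, I'll also narrow the gate and discard clumps. Each change sends me back through the same qPCR comparison. The full collection starts when a label and gate meet my rule.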